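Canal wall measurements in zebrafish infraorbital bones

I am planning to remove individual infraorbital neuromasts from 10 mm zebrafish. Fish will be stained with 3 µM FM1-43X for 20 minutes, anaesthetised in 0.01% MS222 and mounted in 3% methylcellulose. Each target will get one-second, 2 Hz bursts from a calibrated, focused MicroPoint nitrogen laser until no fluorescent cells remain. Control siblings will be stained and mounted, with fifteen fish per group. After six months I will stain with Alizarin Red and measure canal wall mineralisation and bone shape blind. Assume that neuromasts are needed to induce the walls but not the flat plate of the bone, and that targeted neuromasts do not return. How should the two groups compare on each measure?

Because controls receive no laser, I would first ask whether the shots could damage the bone-forming tissue directly. A neuromast is roughly 50 µm across, and the developing plate lies perhaps tens of micrometres below it. The focus is on the order of a micrometre, with damage extending some micrometres beyond it at calibrated energy. Nanosecond pulses half a second apart do not accumulate heat, which leaves a region that size within about a millisecond. Some nearby cells may be hit, but the injury is small against a bone hundreds of micrometres long, with six months to heal and grow. A lasting plate defect would probably require visibly excessive cavitation. Shots beside the neuromast in a few fish would check this directly.

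Loss of fluorescence is an imperfect endpoint, since FM1-43X mainly labels hair cells and can bleach, while surviving support cells can replace hair cells within days. Your assumption that the targets do not return removes this problem from the prediction, although restaining after a week or two would verify it in practice.

Timing could matter if the walls had already been induced. At about 10 mm, the infraorbital series is only beginning to ossify, and most wall growth lies ahead. An early-forming element might retain a rudiment, but that would be small beside an adult wall, so it should not conceal the effect.

Under your assumptions, treated fish should have absent or markedly reduced mineralised canal walls at the ablated positions, while controls form normal walls. Walls around untouched neuromasts should remain, leaving local gaps or open stretches in the canal. The flat plate should ossify with essentially the same size and outline in both groups. Measure walls at the mapped target positions, since a whole-bone average would dilute the loss, and place shape landmarks on the plate so that missing walls are not counted again as a shape change.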